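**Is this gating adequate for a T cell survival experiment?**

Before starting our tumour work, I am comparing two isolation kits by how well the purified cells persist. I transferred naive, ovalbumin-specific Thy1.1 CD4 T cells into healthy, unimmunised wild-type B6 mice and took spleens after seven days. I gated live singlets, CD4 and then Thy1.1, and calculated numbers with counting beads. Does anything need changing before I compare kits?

Your gating is fine. You would need to select the congenic marker before looking at CD4 if activated donors had been sitting in an antigen-bearing tumour, where many can be CD4-negative within a week. Your recipients contain no ovalbumin, so these naive cells have had no such stimulation and should remain CD4-positive.

Keep the current gates, check Thy1.1 background against an uninjected spleen, and scale the bead-based counts to the whole organ. Divide by the number of viable CD4 T cells injected, then compare kits with each mouse as one observation.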